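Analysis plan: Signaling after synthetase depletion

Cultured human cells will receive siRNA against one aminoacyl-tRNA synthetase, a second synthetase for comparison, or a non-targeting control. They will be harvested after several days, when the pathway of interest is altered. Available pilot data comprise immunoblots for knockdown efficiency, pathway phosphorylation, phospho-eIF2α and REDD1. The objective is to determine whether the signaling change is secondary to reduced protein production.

Translation will be judged by metabolic labeling of every knockdown at harvest. Depletion depth does not predict synthesis, and normal phospho-eIF2α and REDD1 can accompany a loss of roughly 70%. That figure rests on limited evidence and will not be assumed here.

Cells will receive [³⁵S]methionine/cysteine for two hours with full nutrients and serum. Background wells will receive 100 µM cycloheximide 30 minutes earlier. Acid-precipitable counts, normalized to cell number, will be expressed as (knockdown − background)/(non-targeting − background). If the pathway regulates translation, its core component will also be depleted to estimate that contribution.

Any deficit will trigger cycloheximide and lactimidomycin titrations that bracket its depth and span the entire knockdown period, with daily replacement of drug and medium. Phosphorylated protein, total protein and their ratio will be reported.

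Reproduction of the phenotype will identify reduced translation as a possible explanation. Failure to reproduce it will argue against general inhibition, leaving open both selective regulator loss and a non-translational role. A comparison synthetase that spares translation will not count as evidence of specificity.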